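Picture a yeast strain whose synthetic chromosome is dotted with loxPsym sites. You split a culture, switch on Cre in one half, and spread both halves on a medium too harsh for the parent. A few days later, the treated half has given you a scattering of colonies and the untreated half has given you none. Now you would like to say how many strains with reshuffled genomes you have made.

An induced culture is a mixture, and it is biased toward cells that never recombined. Recombination kills or slows many cells, which favors those with mutated Cre, or mothers when Cre is expressed only in daughters. Your empty plate measures no background within that mixture. More than half of your colonies may be unrearranged, although the evidence for that proportion is narrow, and why they grow only after induction is unexplained.

So make each cell keep a record. Put URA3 and LEU2, facing each other and lacking start codons, between opposed wild-type loxP sites, behind a single promoter and start codon. When Cre inverts the cassette, the cell and its descendants become Leu+. Then leave leucine out of the stress plates, so that a colony must pass both tests at once.

Finally, measure, since a flip proves only that Cre acted. Run PCR across loxPsym sites in random colonies, and call the positive fraction p. Sequence some negatives, and call the fraction rearranged among them q. Your estimate is p + (1 − p)q. Anything untested remains a candidate.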